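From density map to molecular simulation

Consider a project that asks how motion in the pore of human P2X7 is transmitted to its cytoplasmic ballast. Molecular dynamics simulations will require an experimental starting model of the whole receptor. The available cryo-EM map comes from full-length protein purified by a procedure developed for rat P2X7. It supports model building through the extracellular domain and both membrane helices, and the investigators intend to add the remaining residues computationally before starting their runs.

Those added residues would make up the very region under study, so the simulations would largely reflect modeling assumptions. The better course is to repair the sample first.

Human P2X7 requires more cholesteryl hemisuccinate (CHS) than the rat protein. At the rodent level of 8 mM, density before the first membrane helix and after the second can fade while the rest looks normal. Its absence is therefore poor evidence of natural disorder.

Confirm on a gel that the chain is intact. Then solubilize fresh membranes in 40 mM dodecyl maltoside (DDM) with about 17 mM CHS, equivalent to 20.4 mg DDM and 10.3 mg CHS Tris salt per milliliter. Later buffers need no extra sterol. Use 3D classification to compare the proportion of complete particles in the two preparations, and build the starting model from the class containing the cap, C-cys anchor and ballast.

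This concentration is an empirical choice that has not been optimized. CHS might stiffen the micelle around the palmitoylated anchor, but that idea is too speculative to justify simulation restraints.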